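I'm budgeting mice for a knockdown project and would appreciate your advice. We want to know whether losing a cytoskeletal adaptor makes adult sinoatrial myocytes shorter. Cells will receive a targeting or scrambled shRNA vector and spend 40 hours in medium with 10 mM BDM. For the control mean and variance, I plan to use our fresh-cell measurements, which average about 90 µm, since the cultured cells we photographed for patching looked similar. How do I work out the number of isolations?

A sinoatrial culture can contain a few fresh-looking cells while the population shortens and rounds. Expect that after 40 hours in BDM, just as without an uncoupler. Those few may serve for patching, but your controls would probably fall below 90 µm, undermining the calculation and possibly masking the knockdown's effect.

1. Stabilize the baseline with 20 µM (S)-nitro-blebbistatin, which sustains length and spindle fraction. Unmodified blebbistatin at around 6.5 µM is second best, sustaining length with some loss of spindles.
2. Let cells attach to laminin for four hours at 37°C with drug and 10% serum. Then feed them serum-free medium containing drug and vector.
3. Budget about three pilot isolations, each shared among the candidate drugs, BDM and no supplement. Experience elsewhere is inconsistent, so you need to see the direction and size of the change yourself.
4. Acquire random wide fields at 0 and 40 hours. Score 100 × elongated cells / all cells, counting the rounded ones, and log cell density for detachment. Measure midline lengths and declare whether rounded cells contribute. Keep both outcomes, since knockdown might deplete spindles without shortening those that remain.
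5. In the chosen medium, pilot both vectors within each isolation. Take the difference in mean length for each isolation and calculate the standard deviation, s, of those differences.
6. Choose the smallest shortening that matters, d. For 80% power at a two-sided 5% level, start from n ≈ 7.85 × (s/d)² isolations. Refine this with paired t test power software, because the approximation runs low for small samples, and allow for uncertainty in s.

Before calling the controls healthy, remove the drug and compare their firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 with fresh cells. Also confirm that the adaptor is depleted by 40 hours. If it takes longer, you will need to validate the longer culture separately.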